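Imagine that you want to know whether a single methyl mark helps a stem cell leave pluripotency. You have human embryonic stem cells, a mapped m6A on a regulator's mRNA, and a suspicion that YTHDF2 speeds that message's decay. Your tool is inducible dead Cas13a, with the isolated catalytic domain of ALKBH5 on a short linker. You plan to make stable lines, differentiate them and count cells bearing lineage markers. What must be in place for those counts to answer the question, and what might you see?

Those counts tell you about the mark only if you have lowered it, and the choice that matters most is where you put the guide. Many of you will reason that ALKBH5 likes single-stranded RNA and park the guide next door. With this editor, that can leave methylation untouched. Your cells would differentiate normally, and you would dismiss a mark you had never altered.

Guides that cover the adenosine can work where those neighbours fail. We know this at SOX2 A1398 in human embryonic stem cells, and we have indirect support on other messages, so you will verify it on yours. Why does it happen? Perhaps the trimmed enzyme holds RNA poorly, or perhaps the neighbouring guides just bind badly. We do not know.

So first, call your adenosine position zero and design a 28-nucleotide spacer complementary to minus fourteen through plus thirteen. That is a reasonable starting point, but the best placement is open, so design a second covering spacer as well.

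Second, choose the cytoplasmic editor, since you are asking about YTHDF2-mediated decay. A nuclear version can remove the same mark without raising the message's abundance, and can even shift the message towards the nucleus and lower the protein.

Third, induce with doxycycline for forty-eight hours and run SELECT, an elongation and ligation qPCR assay. Normalise its product to the target transcript. More product means less methylation, but the percentage gain does not tell you what fraction came off.

Fourth, compare with uninduced cells, a non-targeting guide, and your own guide paired with the catalytically dead H204A fusion. If the dead fusion does the same thing, you cannot credit demethylation.

What might follow? If the mark promotes decay, the message should become more abundant. Whether cell fate changes is your experiment, and you should allow for some methylation remaining. Start the differentiation only when a covering guide has passed these checks, and carry the same controls through it.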